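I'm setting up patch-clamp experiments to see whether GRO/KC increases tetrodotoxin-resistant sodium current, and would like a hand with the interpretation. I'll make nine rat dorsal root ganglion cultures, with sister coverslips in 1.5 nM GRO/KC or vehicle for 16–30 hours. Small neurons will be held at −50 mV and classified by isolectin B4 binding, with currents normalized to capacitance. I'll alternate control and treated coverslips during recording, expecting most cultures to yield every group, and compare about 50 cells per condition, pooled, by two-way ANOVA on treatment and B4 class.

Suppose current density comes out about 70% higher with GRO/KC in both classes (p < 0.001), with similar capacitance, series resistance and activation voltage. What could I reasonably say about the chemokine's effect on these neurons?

You could reasonably say that 16–30 hours of exposure to 1.5 nM GRO/KC increases tetrodotoxin-resistant sodium current density by about 70% in cultured small rat sensory neurons, in both B4-binding and non-binding cells, without an evident shift in activation voltage.

The point I would weigh is the pooling, since cells from one rat tend to resemble each other. For that to create a false effect, cultures with naturally large currents would have to supply mostly treated cells, and those with small currents mostly controls. Your design prevents that. Sister coverslips put each animal in both conditions, most cultures contribute to every group, and alternating recordings balances time in culture and drift at the rig. Differences between rats therefore fall on both sides of the comparison, and a few incomplete cultures are very unlikely to generate a 70% increase in both classes. The pooled p value is approximate, and you can report it with culture as a random effect, but I would expect the same conclusion.

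The other measurements support this reading. Similar capacitance means the rise is not due to cell size or a smaller denominator, and similar series resistance argues against a difference in clamp quality. Unchanged activation voltage means the channels are not simply opening at more negative potentials. Holding at −50 mV largely inactivates tetrodotoxin-sensitive channels and Nav1.9, so the current is mainly Nav1.8-type.

The increase could reflect more channels in the membrane or greater availability or opening of existing ones, which inactivation curves and expression measurements would help distinguish in follow-up work. For this study, report the increase and its confidence interval in each class, with the numbers of cells and cultures. GRO/KC enhances a current that supports nociceptor firing, giving it a plausible route to making these neurons more excitable.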